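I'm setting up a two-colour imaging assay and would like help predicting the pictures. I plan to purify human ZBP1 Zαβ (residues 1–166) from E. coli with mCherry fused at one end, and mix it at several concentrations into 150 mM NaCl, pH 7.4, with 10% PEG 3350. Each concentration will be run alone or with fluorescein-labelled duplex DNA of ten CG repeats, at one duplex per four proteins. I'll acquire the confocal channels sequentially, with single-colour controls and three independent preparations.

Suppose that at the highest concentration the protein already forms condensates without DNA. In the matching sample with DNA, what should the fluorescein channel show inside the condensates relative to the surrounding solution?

The detail that stands out is the DNA sequence. Alternating CG is the sequence that most readily adopts the left-handed Z form, which is what the Zα and Zβ domains recognize. Your 20 bp duplex will be mainly B-form on its own in 150 mM NaCl, but these domains capture and stabilize the Z form at physiological salt, so it is a good ligand without any pretreatment.

Recruitment does depend on the fusion still binding, and mCherry, at roughly 27 kDa, outweighs your fragment of roughly 18 kDa. Size alone says little about interference, though. The tag would have to cover the binding surfaces or prevent folding. These domains are compact winged-helix modules that fold independently, and mCherry is a self-contained, monomeric barrel attached at just one end. Even if it somewhat hindered the nearer domain, the other lies beyond a flexible linker. I see no reason to expect the tag to abolish binding.

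The amounts also favour recruitment. One duplex per four proteins gives eight domains per duplex, roughly enough to coat it, so there is no large excess of free DNA to keep the background bright. Protein is far more concentrated inside the condensates than outside, and a duplex this short should enter readily and be retained by those binding sites. Because each duplex can engage several proteins, it may also promote further condensation.

The fluorescein channel should therefore be clearly brighter inside the condensates than in the surrounding solution, with green bodies coinciding with the mCherry-positive ones against a dimmer, diffuse background. The inside-to-outside intensity ratio should be above one, although its exact value has to be measured. The protein-only condensates should be essentially dark in that channel, and your sequential acquisition and single-colour controls will let you attribute the green signal to recruited DNA.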